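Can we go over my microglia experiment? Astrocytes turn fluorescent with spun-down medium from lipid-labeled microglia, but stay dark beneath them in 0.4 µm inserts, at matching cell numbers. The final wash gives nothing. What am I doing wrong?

Possibly nothing. The clean final wash argues against simple dye carryover, and if your spun medium is free of microglia under the microscope, transfer doesn't need contact.

My first suspect is the membrane. Albumin-bound fatty acids and exosomes fit through 0.4 µm pores, but large vesicles, droplets and debris that survive a gentle spin may not, so inserts can miss real transfer. The membrane may also adsorb the label. Next is dose. Conditioned medium delivers everything accumulated at once, whereas inserts release it gradually, often into a larger total volume. Finally, microglia may release less on inserts or with astrocytes nearby.

Take one fresh batch of active medium, spun at 300 g for five minutes with any floating lipid kept. Add it to astrocytes directly, after a 0.4 µm filter, or above them in a cell-free insert. Include a direct addition diluted to the same total volume, and measure fluorescence in both compartments.

If filtering or the insert kills the signal, filter albumin-bound probe alone. If that passes freely, size is likelier than binding. Try preblocking with BSA to reduce binding, and 1 or 3 µm pores to pass larger material, checking that microglia haven't migrated through. If dilution alone kills it, use more donors, less medium or 48 to 72 hours of coculture. If all work, test medium from insert-grown microglia for poor release. Check for bubbles under the membrane too.

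Should inserts stay negative, unfiltered conditioned medium is a legitimate assay. Spin some at 10,000 to 20,000 g for 30 minutes and test the pellet, supernatant and any floating layer to see whether large particles carry the signal. Image them before naming a carrier.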